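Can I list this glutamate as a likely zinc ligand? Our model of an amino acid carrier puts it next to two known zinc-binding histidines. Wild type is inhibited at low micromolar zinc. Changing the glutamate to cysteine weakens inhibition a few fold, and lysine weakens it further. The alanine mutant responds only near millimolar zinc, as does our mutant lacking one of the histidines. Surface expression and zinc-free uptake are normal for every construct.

Discounting this glutamate because the cysteine shift is modest would throw away good evidence. Such shifts mislead when they are used to defend a predicted ligand whose alanine mutant changes nothing. Your alanine mutant loses high-affinity inhibition, matches the histidine control and otherwise works normally, so the usual reading applies. Go ahead and report the side chain as required for high-affinity inhibition and a likely ligand. Labs have had mixed success inferring contacts from activity, so check the assignment against a zinc-bound structure when one is available.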